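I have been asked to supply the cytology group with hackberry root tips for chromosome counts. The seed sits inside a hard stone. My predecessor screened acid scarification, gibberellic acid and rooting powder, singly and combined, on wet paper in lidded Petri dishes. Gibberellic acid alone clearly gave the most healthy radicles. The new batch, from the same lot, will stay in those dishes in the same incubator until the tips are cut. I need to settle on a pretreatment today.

Is there any reason to doubt the winner? There would be if these stones were headed for watered, draining soil. Irrigation may carry off hormone that a dish holds against the stone, so gibberellin alone can fail there while a scarified combination succeeds. I would then keep every component until I had tested it in pots.

But my seeds never leave the dishes. Nothing drains, and the screen already matches the conditions of use, so its ranking applies directly. I will use gibberellic acid alone at the screened dose and start soaking this afternoon.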